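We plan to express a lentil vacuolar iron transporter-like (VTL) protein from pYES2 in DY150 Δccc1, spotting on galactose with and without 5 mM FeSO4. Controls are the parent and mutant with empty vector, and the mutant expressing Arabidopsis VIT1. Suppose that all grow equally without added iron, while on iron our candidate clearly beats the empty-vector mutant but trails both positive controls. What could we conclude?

One might blame the modest growth on a general burden of overexpression, but equal growth on galactose without added iron argues against that.

Your conclusion would rest on one genetic background, and a host can conceal what a foreign protein does. With VTLs, this can happen in BY4741, where proteins that rescue in DY150 may look inactive. To be misled in that way, though, you need a negative result. You would have a visible rescue, obtained in DY150, the recommended starting strain, with matched controls.

Read the plate in the ordinary way, with no second background. Partial rescue counts, since the relevant comparison is with the empty-vector mutant. Report that the protein partially complements DY150 Δccc1, supporting removal of iron from the cytosol, while leaving open whether the iron enters the vacuole or leaves the cell.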